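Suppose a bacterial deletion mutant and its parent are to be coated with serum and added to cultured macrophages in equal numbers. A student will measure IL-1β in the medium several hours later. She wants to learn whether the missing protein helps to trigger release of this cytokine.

Each reading comes from cells that meet bacteria and serum components, ingest some bacteria and kill some of those. The student controls only what she adds.

**Would equal readings rule out the protein?**

They would not. In THP-1 macrophages, a Group A Streptococcus mutant lacking streptolysin O is ingested more than wild type yet induces less IL-1β. Opsonization increases its uptake and nearly removes that deficit.

**What should she measure first?**

She needs IL-1β and intracellular colony counts, early and at harvest, for both strains with and without coating. Deletions vary: a streptococcal mutant lacking M1 protein is ingested normally.

**If counts differ, can she credit uptake?**

She cannot yet, because release may not track uptake. Coating Francisella, for example, increases its entry into human macrophages while reducing IL-1β. She needs support from matched loads, or from cytochalasin D lowering release relative to vehicle, with blockade confirmed in both strains. Lacking either, she should report release at equal input and leave the protein's role undecided, even if the uncoated mutant induces less.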